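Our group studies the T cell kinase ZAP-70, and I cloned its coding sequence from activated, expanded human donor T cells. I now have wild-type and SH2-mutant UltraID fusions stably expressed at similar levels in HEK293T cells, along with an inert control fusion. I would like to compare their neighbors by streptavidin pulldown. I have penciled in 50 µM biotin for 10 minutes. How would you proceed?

The cells doing the labeling are HEK293T, and the donor T cells supplied only the coding sequence. The brief pulse can fail when UltraID has to work inside expanded primary human T cells, where you would begin with 500 µM biotin for 16 hours. That requirement does not travel with a cloned gene. Your conditions are the normal ones for a cell line, and an overnight incubation would sacrifice time resolution and could add background.

Go ahead as written. Plate the three lines and the parental cells at matching density, with a no-added-biotin dish for each. Add 50 µM biotin for 10 minutes at 37°C, move the dishes onto ice, and rinse thoroughly with cold PBS before lysis so that free biotin cannot compete for the beads.

Blot a little lysate with streptavidin to confirm biotin-dependent labeling and a bait pattern different from the inert fusion's. Then perform replicate pulldowns, identify proteins enriched over that control, and compare their recovery between wild type and mutant.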